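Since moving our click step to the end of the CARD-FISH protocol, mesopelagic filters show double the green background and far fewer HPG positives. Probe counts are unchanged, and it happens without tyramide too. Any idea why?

Most likely it's the agarose, assuming you embed for CARD-FISH. Clicking an embedded filter raises background, possibly because the gel retains dye, and that alone can bury dim mesopelagic cells. Go back to clicking unembedded sections, wash three times in ultrapure water and dry for ten minutes at 37 °C. Only then embed in 0.1% low-melting agarose, permeabilise and hybridise.

Since it happens without tyramide, bleed-through and tyramide deposition are out. If agarose doesn't explain it all, I'd consider these causes, in this order:

1. Blocking reagent and dextran sulfate may remain in the filter and agarose, where they can retain dye and bind copper. Before clicking, try three ten-minute washes in warm PBS, then water and 50% ethanol. Wash thoroughly in ethanol afterwards too.
2. EDTA or peroxide may be carrying over. EDTA ties up copper and peroxide consumes ascorbate, which would explain weak signal better than high background. The same washes should help, along with a freshly made, generous volume of click mix.
3. The label may be lost or damaged before you click it, through protease or acid treatment, long hybridisation or oxidation. Washing won't restore it, so you would need gentler treatment or to click earlier. Unchanged probe counts don't exclude this, because they only show that the cells and their rRNA survived.

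First compare raw intensities in your existing images, provided the exposures match. If cells are just as bright above their local background as before, you're mainly losing them to noise and a higher cutoff. If they're dimmer, the labelling has suffered too.

Then cut one good, unembedded filter and its killed control into sections, and run click first, click straight after embedding, click last, click last with extra washes, and click last without azide dye, all using the same reagents on the same day. High background after embedding alone points to agarose. Recovery with washing points to carryover, while a clean background with dim cells points to label loss. Background without dye means the filter or reagents are themselves fluorescing, so try fresh blocking reagent and agarose. If click first is also poor, replace the ascorbate and dye, choosing picolyl azide for its more efficient reaction.

Avoid pooling percentages from the two orders, and redo the affected samples from unembedded spare sections if you can.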